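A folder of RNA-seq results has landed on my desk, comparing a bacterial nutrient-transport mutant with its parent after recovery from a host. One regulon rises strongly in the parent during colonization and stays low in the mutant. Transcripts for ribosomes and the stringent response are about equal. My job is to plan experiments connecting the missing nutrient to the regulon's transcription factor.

Would a cell that had stopped inducing genes altogether look any different? Perhaps not, because even normal ribosomal and stringent-response proportions cannot demonstrate ongoing synthesis. The precedent is narrow, so I should check directly.

I will trigger an unrelated fluorescent reporter in both strains within the host, early to prove delivery and again in another group at the sequencing time. I need vehicle thresholds, positive cells over total cells, and viable counts. If only the mutant loses its response while remaining alive, it is quiescent. The transcription factor can wait for that answer.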